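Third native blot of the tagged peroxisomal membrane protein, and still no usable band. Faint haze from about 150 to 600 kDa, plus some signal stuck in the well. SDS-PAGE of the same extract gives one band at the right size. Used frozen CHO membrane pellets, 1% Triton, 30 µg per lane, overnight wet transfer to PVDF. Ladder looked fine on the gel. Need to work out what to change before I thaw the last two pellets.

My best bet is the extraction: Triton is breaking up the complex or letting it aggregate, giving both haze and signal in the well. The SDS band only shows that the protein is intact, and the soluble ladder says nothing about solubilisation.

I'll thaw just one pellet, measure protein, and freeze spare aliquots in 10% glycerol. At about 5 mg/ml, I'll compare digitonin at 4 and 8 g/g protein, DDM at 1 and 2 g/g, and my Triton condition, for 20 minutes on ice.

Next likeliest is insoluble material, salt or DNA. I'll keep NaCl at 50 mM or less, add Benzonase with magnesium, and clear at 100,000 × g for 20 minutes, saving supernatants and pellets for SDS-PAGE. Then I'll add G-250 at a quarter of the detergent mass and load 10 and 30 µg.

Weak detection could contribute, so I'll switch to light blue cathode buffer a third of the way through, soak the gel in 0.1% SDS before transfer to expose the tag, and destain the PVDF in methanol.

Reprobing the existing blot for ATP synthase comes first, as it costs no sample. Sharp bands would point to my protein, and smears to the prep or run. If every detergent gives haze, the complex may really be heterogeneous, and the last pellet goes to crosslinking and co-IP.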